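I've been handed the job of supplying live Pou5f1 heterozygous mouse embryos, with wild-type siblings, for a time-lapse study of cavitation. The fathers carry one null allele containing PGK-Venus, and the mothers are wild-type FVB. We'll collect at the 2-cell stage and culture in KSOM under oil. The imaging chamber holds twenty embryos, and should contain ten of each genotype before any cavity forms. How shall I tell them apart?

Venus is the natural handle, but it is a cassette planted in a gene that switches on during development. The name of a promoter doesn't guarantee its behaviour in such a place. It can follow the host's clock, probably because it feels the same enhancers or chromatin.

That leaves me two ways to go wrong. If I trust "constitutive" and sort at collection, the carriers will look like wild types. If I write PGK off as too feeble before the blastocyst, I'll resort to biopsies that I don't need. The egg's store of Oct4 is no guide, since this allele arrives with the sperm.

What counts is strong transcription by the embryo itself. At Pou5f1, that brings a PGK reporter into view around the 8-cell stage. At Sox2 the same promoter only shows in blastocysts, so I couldn't reuse this schedule for that line.

I'll aim to sort compacted morulae, allowing dim 8-cell carriers time to brighten. First I'll track one batch in numbered drops, with known noncarriers at the same exposure, and genotype them all to confirm that the groups separate before cavitation. On experimental days I'll start with about thirty embryos, and check that roughly half glow before I accept the dark ones as controls.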